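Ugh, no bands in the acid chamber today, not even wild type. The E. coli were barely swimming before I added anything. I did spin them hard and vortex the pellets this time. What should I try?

You most likely sheared off their flagella with the hard spin and vortexing, and cells that can't swim won't band.

Start a fresh culture in tryptone broth at 30°C and harvest at an OD600 of about 0.5. Spin at around 1,500 g for 5 to 10 minutes, then resuspend by gentle rocking or with a cut tip. To rescue today's cells, give them an hour or so in warm broth to regrow flagella, then wash gently.

Look at a drop before and after washing, and only add acid if most are swimming well. If they're poor beforehand, pick from the edge of a soft agar ring. If gentle washing still stops them, remake your buffer, typically 10 mM potassium phosphate at pH 7, 0.1 mM EDTA and 10 mM lactate.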